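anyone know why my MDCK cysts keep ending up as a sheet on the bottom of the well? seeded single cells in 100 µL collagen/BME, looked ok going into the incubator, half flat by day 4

Most likely the cells are sinking before the gel sets, then spreading on the plastic. Set a 30 to 50 µL cell-free base for 20 to 30 minutes at 37°C, then add your cell mix on top and move the plate straight onto a warm metal block.

To confirm, focus through a well an hour after seeding, then again over the next few days:

1. If cells are on the bottom from the start, it's settling, and the base layer should fix it. If setting takes over 30 minutes, also check that the collagen is at pH 7.2 to 7.4 before adding BME.

2. If they start suspended but the gel sags or tears after feeding, it's too weak. Mixing thins both networks, so dilute collagen with half or more BME can be softer than either alone. Aim for about 2 mg/mL final collagen, keep the cell suspension under a tenth of the volume, and wait 45 to 60 minutes before running warm medium down the wall.

3. If the gel gradually shrinks from the edges, cells may be contracting it and escaping underneath. Drop to about 20,000 cells/mL.

If it keeps happening and you don't need the collagen, seed onto a bed of neat BME with 2% BME in the medium, which usually gives lumens by day 4 or 5. Cover the whole well bottom, since the meniscus leaves the centre thin.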